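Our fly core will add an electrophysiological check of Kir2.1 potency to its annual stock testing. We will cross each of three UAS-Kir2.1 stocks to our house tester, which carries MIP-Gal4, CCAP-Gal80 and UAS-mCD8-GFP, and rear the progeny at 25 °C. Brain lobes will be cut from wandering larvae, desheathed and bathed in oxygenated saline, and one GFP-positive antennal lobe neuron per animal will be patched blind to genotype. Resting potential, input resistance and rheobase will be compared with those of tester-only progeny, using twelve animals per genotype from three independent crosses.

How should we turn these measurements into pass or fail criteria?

Working Kir2.1 should hyperpolarize a neuron, lower its input resistance and raise its rheobase. A poor seal or dissection damage can also lower resistance and impair firing, but generally depolarizes the cell. The combination is therefore more trustworthy than any single measurement, and silence alone should not earn a pass.

The Kir progeny carry one more UAS construct than the controls, so competition for Gal4 could dim the marker, while a GFP tag on the channel could brighten it. Either might influence which neuron is patched, but selection remains within the same restricted population. I doubt that this, or the stocks' genetic backgrounds, could imitate a large shift in all three measurements. Another risk is that only weak expressers survive to be recorded, since MIP expression overlaps with CCAP neurons needed for moulting. Your CCAP-Gal80 should spare those cells, and wandering larvae have yet to face pupation. Developmental compensation may blunt the effect, though it is unlikely to conceal a strong potassium conductance.

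Twelve animals should distinguish a potent stock from an inactive one, but will not reliably rank similar stocks. The cutoffs below are my judgement of a substantial effect, and expressing them against concurrent controls cancels shared offsets such as the junction potential.

Keep the design as it is, and score genotype medians against the tester-only progeny. Pass a stock if resting potential is at least 10 mV more negative, input resistance is at least 30% lower and rheobase is at least doubled, with all three crosses agreeing in direction. Hyperpolarized cells that never fire count as having a rheobase above your largest step. Fail a stock that meets none of the thresholds, and treat any other outcome as inconclusive, withholding certification until it is retested.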